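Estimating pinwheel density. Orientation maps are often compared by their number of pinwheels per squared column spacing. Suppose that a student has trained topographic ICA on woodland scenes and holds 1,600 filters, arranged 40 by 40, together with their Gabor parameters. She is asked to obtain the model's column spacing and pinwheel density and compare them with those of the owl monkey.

Counting pinwheels directly on the grid yields a density for columns that may have no counterpart in the visual field. The monkey's cortex is a smooth map of that field. Topographic ICA is retinotopic only in fragments, and fragments with orthogonal preferences can share a location. The existence of columns must therefore be settled first.

The student should mark each well-fitted filter at its receptive-field center, color it by orientation, and leave the plot unsmoothed, since smoothing can create pinwheels from noise. She then sorts the filters into four equal orientation bands, repeating with five and six. A band's M centers are tallied in B equal bins, with B near M, and the bin fractions p give D = Σ p log(pB). This is ranked among 10,000 uniformly random samples of M points.

Only a high D that also withstands shuffling of orientations justifies measuring spacing and density. For standard topographic ICA, she should anticipate chance values or lower. Having confirmed that her test finds synthetic columns, she would then report that there is no meaningful density to compare.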